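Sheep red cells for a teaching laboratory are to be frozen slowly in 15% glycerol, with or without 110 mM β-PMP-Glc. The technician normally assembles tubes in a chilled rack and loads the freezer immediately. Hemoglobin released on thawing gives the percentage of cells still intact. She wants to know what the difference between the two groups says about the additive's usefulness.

Treated survival equals control survival plus protection minus added injury. Subtracting the control therefore leaves protection minus injury.

If protection requires warm contact while injury does not, chilled or immediate freezing makes that difference negative. This mechanism is unproven, but such handling can cost 10–20 percentage points. The terms need not scale together, so half a dose can also do harm.

She should therefore start with 10 minutes at room temperature, then establish the sheep cells' window using 0, 5, 10 and 30 minutes, warm and cold. Each condition and dose needs an identically handled glycerol control.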